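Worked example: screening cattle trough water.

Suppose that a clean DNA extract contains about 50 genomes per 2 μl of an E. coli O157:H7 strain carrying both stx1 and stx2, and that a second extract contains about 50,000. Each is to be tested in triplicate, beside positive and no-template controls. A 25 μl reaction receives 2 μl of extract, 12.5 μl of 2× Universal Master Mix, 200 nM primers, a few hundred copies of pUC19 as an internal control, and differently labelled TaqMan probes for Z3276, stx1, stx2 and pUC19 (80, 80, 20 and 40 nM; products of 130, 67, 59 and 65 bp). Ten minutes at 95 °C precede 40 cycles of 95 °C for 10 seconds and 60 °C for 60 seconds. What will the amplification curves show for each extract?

The extracts differ a thousandfold, which is about ten cycles at good efficiency. A single copy typically crosses threshold somewhere around cycles 37–40, so 50 copies should appear within the run. Sampling varies that input by only about seven copies, far too little to leave a well empty.

I would consider competition among the four reactions. In the weak extract, pUC19 leads by only two or three cycles, and each short product has its own primers, so the bacterial targets should emerge before shared reagents become limiting. In the strong extract, those targets lead pUC19 by seven or eight cycles. They could flatten or delay its curve, but that would not undermine three strong positives.

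The 20 nM stx2 probe might also look scant. However, it supplies about 3 × 10¹¹ molecules per well, enough for a clear signal. It should mainly lower the plateau, with little effect on detection.

Expect Z3276, stx1 and stx2 to amplify in all three replicates of both extracts. As rough estimates, the 50,000-genome extract will give full sigmoid curves crossing at cycles 23–26. The 50-genome extract will cross at 33–36, with slightly more scatter, and may not plateau by cycle 40. The stx2 curve will probably be lowest, depending on the dyes. The pUC19 signal should appear at roughly 30–33, possibly weakened in the strong extract. The positive control should show all three bacterial targets, and no-template wells containing the internal control should show only pUC19.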